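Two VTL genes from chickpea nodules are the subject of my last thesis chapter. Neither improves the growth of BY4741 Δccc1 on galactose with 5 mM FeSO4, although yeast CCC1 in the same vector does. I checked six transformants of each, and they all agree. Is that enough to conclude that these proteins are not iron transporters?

No, because all those transformants are BY4741, a background that can conceal VTL rescue visible in DY150. Your CCC1 control does not guarantee detection of weaker transporters.

Obtain DY150 Δccc1, a W303-derived strain, and its parent. Repeat the plates with both genes and all controls in that background, watching for even partial growth above the empty-vector mutant. Support for this effect is narrow, so only the retest will show whether it affects your genes. Meanwhile, write: "Neither gene complemented in BY4741, which is inconclusive because VTL complementation can depend on strain background."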